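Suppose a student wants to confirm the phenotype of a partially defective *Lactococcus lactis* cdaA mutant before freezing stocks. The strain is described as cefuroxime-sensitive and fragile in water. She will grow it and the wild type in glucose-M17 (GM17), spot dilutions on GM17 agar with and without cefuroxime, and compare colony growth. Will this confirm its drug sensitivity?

**What is the usual way to grow such strains, and when does it fail?** People use rich or salted broth. Salted growth reduces these mutants' later lysis in water, even after washing, so water shocks call for unsalted glucose-yeast extract broth. GM17 might also hide that lysis, though evidence is slight.

**Which detail decides her case?** She is scoring colonies on antibiotic plates, with no water shock. Cefuroxime sensitivity shows clearly on GM17 agar.

**What should she do?** She should keep GM17, incubate at 30°C and score the plates as planned.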